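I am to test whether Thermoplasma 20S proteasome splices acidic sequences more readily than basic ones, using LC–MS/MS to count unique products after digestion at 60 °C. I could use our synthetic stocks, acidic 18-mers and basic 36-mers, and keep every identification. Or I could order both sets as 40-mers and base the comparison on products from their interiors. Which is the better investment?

The first route compares a ratio between groups that differ in size too. If size feeds the ratio, I will credit the wrong property. Psychologists meet this when they score choices of the poorer option as exploration: after rewards reverse, mere habit raises the score.

My counterpart of habit would be a wealth of ends. With constitutive proteasome, products retaining an original end are about half spliced, against roughly 13% of internal ones, probably because end fragments take only one cut. Longer substrates therefore tend to score lower, despite offering more pairings. I can only suspect this of an archaeal enzyme, but it could manufacture a preference for acidic sequences.

I'll order the 40-mers, accepting that I may set aside most spliced identifications. Tallying terminal and internal products separately will show whether ends matter here. Since digested impurities can look spliced without appearing in enzyme-free controls, I'll also search the undigested peptides for faulty precursors, exclude products sharing their junctions, and confirm key products with independently synthesized substrate.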